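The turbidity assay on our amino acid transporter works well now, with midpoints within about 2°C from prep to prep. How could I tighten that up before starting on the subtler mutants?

The biggest gain will probably come from running wild type alongside every mutant, purified in parallel, and reporting the difference in midpoint. That cancels much of the variation between days and preps. First, though, run one prep in triplicate on three days, using single-use frozen aliquots. If those agree to about 0.5°C, your spread comes from the preps. If they don't, work on the measurement.

Between preps, the likeliest variable is detergent, because spin concentrators retain micelles to a different extent each time. Use the size exclusion peak without concentrating if you can, and dilute to one protein concentration with the same running buffer. Residual lipid comes next, so fix the ratio of detergent to membrane, the solubilization time and the wash volumes. Stay with one detergent lot, and keep substrate and any coupling ion constant, since binding can shift the midpoint by several degrees.

For the measurement, spin samples at 20,000 g for 10 minutes just beforehand, use degassed buffer and capped cuvettes, and keep the volume, ramp rate and time since thawing the same. Run wild type in every holder position once to reveal any offsets, then rotate positions between replicates. Fit every curve with the same script and baseline rules. If you use Tris, consider changing to HEPES before the series begins, as its pH drifts less on heating.

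Aim for three independent preps per mutant, each measured in duplicate or triplicate, and count the preps as your replicates. If the paired differences have a standard deviation of 0.5°C, three preps will reveal shifts of about 1.5 to 2°C, while 1°C needs around five.

It is also worth melting each mutant with and without saturating substrate. That comparison is made within one prep, so it tends to be tighter, and it can expose a binding defect in a mutant whose midpoint otherwise looks like wild type.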